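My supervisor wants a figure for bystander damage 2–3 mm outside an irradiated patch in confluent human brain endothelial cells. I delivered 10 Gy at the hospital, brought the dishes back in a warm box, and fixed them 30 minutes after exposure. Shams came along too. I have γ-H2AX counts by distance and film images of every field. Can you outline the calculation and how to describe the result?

Describe what you have as damage in transported cultures, probably underestimating the undisturbed response. The box preserved temperature, but the medium still moved. These cells seem to sustain a travelling signal by releasing ATP onto their neighbours, and agitation likely disperses it before it can trigger further release. Your shams account for damage caused by the journey, but cannot account for bystander damage that the journey prevented.

For the calculation, place the border where the film reaches two thirds of its maximum intensity. Within the 2–3 mm band, divide positive nuclei by total nuclei, multiply by 100, and subtract the sham percentage.

To obtain the undisturbed figure, take a warming plate and fixative on your next visit. Irradiate one set on the plate and leave it untouched until fixation at 30 minutes. Have a colleague transport a second set and fix it at the same interval. Include shams in both. Report both excesses and their difference, stationary minus transported. That direct check matters because the evidence so far suggests only a direction of bias, with no dependable size.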